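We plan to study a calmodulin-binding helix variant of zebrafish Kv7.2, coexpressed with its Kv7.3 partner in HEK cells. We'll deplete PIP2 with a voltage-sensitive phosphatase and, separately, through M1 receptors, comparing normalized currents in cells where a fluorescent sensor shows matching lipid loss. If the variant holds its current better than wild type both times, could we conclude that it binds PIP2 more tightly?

Most reviewers would ask whether depletion was equal, but your sensor covers that. My concern is that the second experiment keeps the central ingredient of the first, and an error attached to that ingredient will repeat. Fly geneticists meet this when different rescue constructs all leave a behavior defective because each contains the same interfering DNA fragment, whose mode of action is unknown.

Your retained ingredient is inferring affinity from the response to lipid withdrawal. A channel that merely exchanges PIP2 slowly might look resistant twice, and you would call it a tight binder.

A few mammalian Kv7 mutants resist both treatments while apparently needing more PIP2, so the ranking comes out backwards. I can only suspect this in the fish channel, but for now you could claim just reduced sensitivity to depletion. To get the direction, measure absolute current density at a saturating voltage, with and without the PIP2-synthesizing kinase PIP5K, using identical channel DNA amounts. Normal surface expression, low basal current and rescue to the level of wild type with PIP5K would indicate a higher requirement. Describe decay and recovery as kinetic findings in their own right.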